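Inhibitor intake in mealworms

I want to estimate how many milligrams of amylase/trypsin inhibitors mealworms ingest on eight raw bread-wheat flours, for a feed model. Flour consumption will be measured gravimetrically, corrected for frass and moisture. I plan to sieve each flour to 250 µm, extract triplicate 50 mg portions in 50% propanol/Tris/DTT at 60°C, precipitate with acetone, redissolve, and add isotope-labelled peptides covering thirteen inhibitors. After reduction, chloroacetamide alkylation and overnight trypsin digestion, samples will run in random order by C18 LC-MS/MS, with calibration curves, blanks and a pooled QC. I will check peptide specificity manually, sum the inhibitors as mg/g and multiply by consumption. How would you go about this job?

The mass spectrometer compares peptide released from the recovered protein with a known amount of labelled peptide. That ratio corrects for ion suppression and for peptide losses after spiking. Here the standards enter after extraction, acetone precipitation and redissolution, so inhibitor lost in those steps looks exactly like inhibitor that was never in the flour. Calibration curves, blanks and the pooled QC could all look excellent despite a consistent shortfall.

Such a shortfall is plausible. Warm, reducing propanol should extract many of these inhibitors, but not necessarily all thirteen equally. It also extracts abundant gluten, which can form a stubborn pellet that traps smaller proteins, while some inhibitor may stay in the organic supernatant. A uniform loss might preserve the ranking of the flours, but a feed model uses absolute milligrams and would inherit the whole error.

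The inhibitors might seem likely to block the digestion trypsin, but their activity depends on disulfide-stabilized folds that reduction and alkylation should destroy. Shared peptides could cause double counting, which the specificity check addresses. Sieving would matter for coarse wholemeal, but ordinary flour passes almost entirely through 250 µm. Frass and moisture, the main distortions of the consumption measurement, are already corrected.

That leaves recovery, and the question is whether the risky steps are needed at all. Gluten is not being measured, and the inhibitors in raw flour are salt-soluble. A mild, volatile buffer should release them while leaving most gluten behind, and it can be dried down without precipitation. Keeping propanol and acetone therefore risks understating intake for little benefit, by an amount that may vary with each flour's inhibitor composition.

Extract each 50 mg portion twice with 0.5 mL of 50 mM ammonium bicarbonate for 30 minutes at room temperature instead. Dry the pooled supernatants, redissolve, add the labelled peptides and continue as planned. Laboratories do not all find the same ranking of extractants, and bicarbonate may not recover everything, so confirm the choice first by comparing both workflows on two flours, inhibitor by inhibitor.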